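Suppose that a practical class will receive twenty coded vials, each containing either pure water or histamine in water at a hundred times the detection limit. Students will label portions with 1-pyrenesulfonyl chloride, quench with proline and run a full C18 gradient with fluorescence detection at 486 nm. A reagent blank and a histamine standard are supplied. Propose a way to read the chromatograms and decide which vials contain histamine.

Model answer: Fluorescence from leftover reagent is the obvious worry, but the supplied blank will reveal any such background. A subtler issue is that the analyte is chemically transformed before it is seen, and reactive conditions can generate unexpected forms. Iron added to an enzyme assay, for example, can replace a peroxide product with an isomer, probably by cleaving it.

Here, fully labelled histamine can give three widely separated excimer peaks of the same doubly labelled mass, whereas linear polyamines give one. Measuring it in a mixture requires finding and summing all three, and separating the last from cadaverine.

These vials, however, hold either abundant histamine or no amine at all. Every derivative points to the same answer, and dividing so strong a signal three ways cannot hide it. The ordinary reading is therefore sound. Take the standard's strongest peak that is absent from the blank, and score a vial as positive if it shows a clear peak at that retention time.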